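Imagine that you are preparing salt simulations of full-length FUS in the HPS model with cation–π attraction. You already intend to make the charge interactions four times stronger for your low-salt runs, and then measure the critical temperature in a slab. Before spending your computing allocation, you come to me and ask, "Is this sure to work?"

For making the critical temperature respond to electrostatics, yes, it works in this system. Expect a rise of about four percent. At ordinary strength, you can erase the Coulomb term without a statistically visible change, and doubling it buys very little, although real FUS droplets dissolve in moderate salt.

Does that make four the physically correct number? That remains unproven, because the model might be missing other things salt does. Nor will it give you a threshold in millimolar. So quadruple the prefactor, hold the screening length steady, and call it your empirical low-salt reference.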